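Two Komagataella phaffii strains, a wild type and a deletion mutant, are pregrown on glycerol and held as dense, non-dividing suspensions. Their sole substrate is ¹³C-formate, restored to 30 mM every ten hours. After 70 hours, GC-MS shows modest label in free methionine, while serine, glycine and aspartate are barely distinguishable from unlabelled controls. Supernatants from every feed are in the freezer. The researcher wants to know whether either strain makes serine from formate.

**1. Does the weak serine signal rule out assimilation?**

No. Serine may have been labelled earlier and then lost its label. Formate oxidation yields only one NADH, so even refed cells probably run short of energy, stop assimilating and refill their pools from unlabelled biomass. Methionine can stay labelled while other pools fade.

**2. What can the frozen supernatants reveal?**

They show when uptake slowed. Divide the formate consumed in each interval by its duration and the cell density. For example, a fall from 30 to 10 mM over ten hours at OD 40 would give 0.05 mM per hour per OD unit. A steep decline in this rate marks the time to stop.

**3. How should the experiment be repeated?**

Collect replicates at about 24 hours, or sooner if uptake collapses. Accept serine as labelled if its M+0 fraction lies below the control's by more than both measurement error and replicate spread. Because support for 24 hours is sparse, add a 2-hour sample to catch entry and a 72-hour sample to test for loss.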